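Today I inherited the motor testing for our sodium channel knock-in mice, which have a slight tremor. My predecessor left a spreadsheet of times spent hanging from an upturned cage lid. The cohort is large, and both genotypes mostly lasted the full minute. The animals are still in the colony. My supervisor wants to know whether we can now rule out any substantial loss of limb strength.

I cannot rule it out, however narrow the confidence interval. A weak mouse can sit out the minute with its hind paws hooked and its tail curled around a bar. I will film the lid test and score both habits, plus time spent moving.

Then I need to take those holds away. Each mouse gets three 60-second trials on a 3 mm rod over padding. I will record falls, hindquarter lifting and travel, counting arrival at an end post as success. Until then, my answer is that strength is unresolved.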